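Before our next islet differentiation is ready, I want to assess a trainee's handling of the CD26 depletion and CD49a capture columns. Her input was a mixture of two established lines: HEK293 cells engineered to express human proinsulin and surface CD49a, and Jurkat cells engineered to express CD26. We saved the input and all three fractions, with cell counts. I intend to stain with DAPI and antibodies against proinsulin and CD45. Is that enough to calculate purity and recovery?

A bead fraction can contain any cell type that entered the column, so the stain should reflect the input. With stem-cell-derived islets, δ cells can follow β cells through this sort, which is the reason to pair insulin with somatostatin. Your input consists of HEK293 and Jurkat cells. It has no δ cells, and your antibodies cover both lines, so proceed as planned.

Spin each sample thinly onto a slide so that the nonadherent Jurkat cells are represented. Stain, then score several hundred nuclei. Purity is the number of proinsulin-positive cells divided by all DAPI+ cells in the CD49a+ fraction, and the CD45+ share measures Jurkat carryover. Recovery is final cell number times final purity, divided by input cell number times the input's proinsulin-positive proportion. If recovery is poor, examine the CD26+ fraction and flow-through to locate the loss.

When she moves to real islets, check an aliquot for insulin and somatostatin, since reports of δ carryover are mixed. This practice run needs no additional antibody.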